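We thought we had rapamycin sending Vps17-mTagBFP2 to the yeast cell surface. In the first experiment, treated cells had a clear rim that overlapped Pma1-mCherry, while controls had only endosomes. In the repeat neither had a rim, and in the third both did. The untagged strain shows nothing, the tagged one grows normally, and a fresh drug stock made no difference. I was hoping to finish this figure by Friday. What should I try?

My best bet is the tag. In yeast, mTagBFP2 fusions to internal proteins can show a spurious plasma membrane rim that varies between experiments, for unknown reasons. Yours follows the experiment rather than the drug, and your controls can't exclude this.

Swap to GFP, keeping the promoter, linker, terminus and copy number. Image both versions side by side, with and without rapamycin, on three separate days, scoring each day's fraction of rimmed cells. Claim relocation only if GFP reproducibly follows the drug. A blue-only rim is probably an artifact.

Meanwhile, image Pma1-mCherry and Vps17-mTagBFP2 in separate strains. A blue rim with mCherry alone means crosstalk. Compare the sessions' settings, use single-band filters and acquire sequentially, blue first on fresh fields, since strong illumination can make red proteins emit blue. If untagged cells show a rim, suspect wall fluorescence or calcofluor carryover, and use fresh medium and slides.

For Friday, drop the claim and mention the rim as a suspected artifact. The puncta may still be usable if they overlap an endosome marker and not unrelated organelles.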